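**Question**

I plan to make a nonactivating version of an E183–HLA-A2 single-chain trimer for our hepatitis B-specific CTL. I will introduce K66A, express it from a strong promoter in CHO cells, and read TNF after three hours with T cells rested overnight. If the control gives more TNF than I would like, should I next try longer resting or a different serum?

**Best answer**

You are assuming that a mutation known to block a function in one assay blocks it in yours. Such mutants often keep some activity, and another readout may reveal plenty. Mycobacterial researchers meet this pattern when a secretion-motif mutant disappears from the culture medium but, for reasons still unclear, persists in surface extracts, making real signal resemble background.

Your extra TNF would probably be true recognition of a weakened, abundant ligand. Adjusting the culture until it disappeared could just make your assay less sensitive.

Compare with untransfected CHO cells first. If those are quiet, change the construct to V152E. K66A is among several helix substitutions that leave E183-specific CTL active, and it can cut another trimer's surface expression even though the peptide is tethered. V152E silences both this specificity and an unrelated Gag-specific TCR, though others need their own validation. Keep the E183 peptide, select high-expressing clones matched to wild type, and accept the control only if CD107a and IFN-γ, as well as TNF, sit at the untransfected level.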